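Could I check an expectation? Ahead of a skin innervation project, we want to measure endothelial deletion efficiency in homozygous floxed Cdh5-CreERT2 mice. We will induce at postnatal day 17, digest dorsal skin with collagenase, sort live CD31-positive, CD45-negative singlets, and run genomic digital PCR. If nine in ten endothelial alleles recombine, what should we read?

A supposedly specific driver often acts in additional cells, and that misleads whenever their contribution reaches the measurement. This one also recombines perineurium, the Cdh5-expressing layer around skin nerves. Since receptor loss there can alter branching, a nerve phenotype alone couldn't tell you which population was responsible.

Your present question, however, concerns only DNA from CD31-positive cells. Perineurial cells lack CD31, so however thoroughly they recombine, they go into the sorter's waste and cannot shift your number.

Expect the intact allele at about 10% of the level in Cre-negative littermates. Run the sort as written, normalize to a two-copy reference locus, and report one minus the mutant-to-control ratio as your endothelial deletion efficiency.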